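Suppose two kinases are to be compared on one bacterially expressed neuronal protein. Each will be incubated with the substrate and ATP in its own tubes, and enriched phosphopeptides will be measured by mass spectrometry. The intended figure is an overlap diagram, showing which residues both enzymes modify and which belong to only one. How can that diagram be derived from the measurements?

Write a site's signal with kinase A as S(A) = B + K(A), where B is whatever appears without added kinase and K(A) is the enzyme's contribution. Likewise, S(C) = B + K(C) for kinase C. Identification shows only that the sum was detected. A site with B alone can therefore land in the overlap, or look specific if detected in just one arm.

B can matter greatly: about half the sites found on E. coli-made α-synuclein with PKR also appear with ATP alone. I'd suspect some background here too, but labs disagree in what they find, so measure yours.

Add an arm containing only substrate and ATP. Run at least three separate reactions per arm, with equal β-casein spikes and identical processing, injecting a blank and the controls first. Extract peak areas from every run and normalise to the spike. Then estimate K(A) as mean S(A) minus the control mean, and do the same for C.

If the controls show sites, my first try would be to demand a reproducible K larger than the replicate scatter. Draw the diagram from sites that pass, and list the remainder separately as possible targets.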